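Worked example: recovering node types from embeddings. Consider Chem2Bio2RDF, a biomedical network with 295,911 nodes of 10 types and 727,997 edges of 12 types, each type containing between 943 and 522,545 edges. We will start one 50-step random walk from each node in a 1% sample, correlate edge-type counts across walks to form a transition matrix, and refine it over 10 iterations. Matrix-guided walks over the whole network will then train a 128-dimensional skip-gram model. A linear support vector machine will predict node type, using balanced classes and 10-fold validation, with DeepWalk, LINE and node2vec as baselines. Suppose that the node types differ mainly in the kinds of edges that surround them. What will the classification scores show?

The scores should be far above the 10% chance level, and the matrix-guided embeddings will probably beat DeepWalk, LINE and node2vec on precision, recall and F1.

By assumption, node type is reflected in the surrounding edge types. The guided walks use those labels when choosing each step, giving nodes of one type more consistent contexts and making them easier to separate linearly. The baselines capture some of this indirectly through connectivity, so they should also beat chance.

Is a 1% sample enough to estimate the matrix? It gives about 2,960 walks and 148,000 steps per iteration, for only 66 distinct correlations among 12 edge types. The rarest type makes up 0.13% of edges, so proportional sampling would visit it roughly 190 times. Its correlations will be noisier, but sampling errors of a few hundredths barely alter the walk probabilities. The embeddings are also trained on the whole network, so unsampled nodes are still represented. The sample is adequate, and the remaining classification errors should fall mainly between node types with similar surrounding edges.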